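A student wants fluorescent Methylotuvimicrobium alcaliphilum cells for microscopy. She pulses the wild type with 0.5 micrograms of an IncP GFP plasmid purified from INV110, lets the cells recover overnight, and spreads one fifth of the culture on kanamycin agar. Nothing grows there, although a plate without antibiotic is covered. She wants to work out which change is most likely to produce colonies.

A colony requires a cell to survive, take up DNA, leave it intact and maintain it. As a rough model,

colonies = K × m × f × s × u × r × e.

Here K is a scale factor, m is micrograms of DNA, and f is the fraction plated. The remaining terms represent survival, uptake, escape from cutting and establishment. Efficiency is colonies / (m × f), so her divisor is 0.1.

Voltage mainly changes s and u, which cannot compensate if r is nearly zero. INV110 lacks Dam and Dcm methylation, and plasmid missing Dcm or both marks can yield nothing in this species. Protection from cutting is a plausible but unproven explanation.

She should therefore remake the plasmid in Dam⁺ Dcm⁺ TOP10. Because the evidence is limited, she should pulse equal masses of both preparations about three times, include a no-DNA control, and verify colonies by PCR.

If counts remain low, e may be limiting. The native plasmid may compete with IncP vectors, including conjugated ones, so a cured recipient is worth testing.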